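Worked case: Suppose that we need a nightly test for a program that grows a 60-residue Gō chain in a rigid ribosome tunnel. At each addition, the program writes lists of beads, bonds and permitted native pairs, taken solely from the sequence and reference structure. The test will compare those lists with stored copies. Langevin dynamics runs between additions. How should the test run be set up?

Random forces often make simulation tests unrepeatable, but they never enter these lists. A quick test does, however, insert material into a tight space with little time for dispersal, which tends to pack it together. In a ribosome model, rushed elongation can raise the number of native contacts formed, apparently because outward diffusion lags behind.

That may well happen here, but it can mislead only through an output that depends on coordinates. Our lists say which pairs may attract, and are identical whether the chain is crumpled or extended.

Use one trajectory, with the shortest addition interval that runs stably, and require an exact match to the stored lists at every length.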